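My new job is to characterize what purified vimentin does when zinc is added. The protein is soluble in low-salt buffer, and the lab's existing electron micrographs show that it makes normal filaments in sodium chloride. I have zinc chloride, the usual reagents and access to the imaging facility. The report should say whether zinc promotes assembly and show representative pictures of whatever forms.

A quick report based on negative staining would probably say that zinc supports little assembly, and it could miss the main product entirely. Even fixed samples leave only occasional, uneven material on grids, while the reaction can hold bundles vastly larger than a filament. They may adsorb badly or disappear with blotting and rinsing. That explanation remains untested, but I can avoid those steps by looking at the reaction where it happens.

I'll start with 10 µM vimentin in 5 mM PIPES, pH 7.0, containing 0.1 mM DTT. I'll put 5 µL on a slide, stir in 5 µL of twice-strength ZnCl₂ with the tip, and add a coverslip. After about 15 minutes at room temperature, with the sample still wet and never washed, I'll search wide fields by differential interference contrast. I'll titrate through 500 µM and include 2.5 mM final, where the evidence for hamster protein is strongest.

Alongside go slides with zinc alone, protein without added salt, and protein in 150 mM NaCl. The last should look blank because single filaments are below optical resolution. I'll still make grids for both salts and rely on them for NaCl.

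For an independent check, I'll centrifuge a parallel reaction for 30 minutes at 100,000 × g and compare the fractions on a gel. Plenty of pelleted protein would suggest that bare grids are missing the product.

Then I need to establish composition. Vimentin treated for 15 minutes with a tenfold molar excess of FITC, desalted and mixed 1:4 with unlabelled protein should give fluorescent fibres by confocal microscopy. In a separate unlabelled reaction, 1 mM Zinquin acid added before the coverslip will report zinc, using excitation near 360 nm and emission at 450–520 nm. If 30 minutes with 1 mM TPEN against 500 µM zinc disrupts the fibres and lowers that signal, irreversible aggregation is unlikely.

My report will note that glass and mixing may affect shape, that internal packing is unresolved, and that free cellular zinc is far lower.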